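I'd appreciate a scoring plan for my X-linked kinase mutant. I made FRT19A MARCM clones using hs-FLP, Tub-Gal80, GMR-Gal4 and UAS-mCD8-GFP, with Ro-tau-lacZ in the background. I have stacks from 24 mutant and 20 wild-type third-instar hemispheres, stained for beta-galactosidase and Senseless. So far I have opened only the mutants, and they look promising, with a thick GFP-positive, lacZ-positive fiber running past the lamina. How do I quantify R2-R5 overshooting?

That fiber could well be Bolwig's nerve. Tub-Gal80 does not appear to keep this larval nerve dark, and Ro-tau-lacZ labels it too. Expect one green bundle through the stalk and into the brain whether or not there are clones. Scoring it would make every intact hemisphere look defective.

Start by dissecting some larvae of the same genotype without heat shock. The labeling has only modest, descriptive support, and this will show whether your stock behaves that way.

Next, mark the nerve in every stack and set it aside. Look for a bundle arriving from the direction of the mouth hooks, passing over the disc with no cell bodies there, and terminating in the larval optic neuropil. Where you see none, check for damage, a truncated stack or a lost driver or reporter.

Now trace each remaining axon to a green disc cell, omitting any you cannot connect. Clone-free discs should contribute nothing. Among lacZ-positive, Senseless-negative clonal cells, calculate the fraction projecting beyond the lamina. Compare that with your controls, scored alike, because some normal R2-R5 axons near the nerve also enter the medulla.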